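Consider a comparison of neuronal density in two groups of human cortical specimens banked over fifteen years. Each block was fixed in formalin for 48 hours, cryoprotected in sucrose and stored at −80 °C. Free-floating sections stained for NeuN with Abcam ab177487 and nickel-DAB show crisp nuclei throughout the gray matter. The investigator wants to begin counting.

Counting can proceed with this antibody. Trouble arises after years in formalin, when ab177487 can fail from about five years, whereas ab104224 at 1:5,000 can work at twenty. Such material calls for choosing antibodies by demonstrated performance and matching fixation times, because NeuN, Iba1 and Nissl fade while GFAP may rise. These patterns vary among laboratories and need checking locally.

Here, every block left the fixative after two days, and freezer storage adds no formalin exposure. Inspect the routine controls, sample fields systematically, count blind to group, and compare donor means.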